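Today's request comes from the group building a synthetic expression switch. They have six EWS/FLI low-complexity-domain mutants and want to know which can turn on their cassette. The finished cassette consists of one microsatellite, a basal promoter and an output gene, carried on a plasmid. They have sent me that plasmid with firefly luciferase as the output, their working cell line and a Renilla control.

Do I need a native-promoter reporter too? That matters when a weak signal from an isolated repeat is used to declare a mutant generally inactive. A mutant can fail there, work well with the native flanking DNA and keep part of its activity at cellular genes.

Here, though, the finished cassette is itself a lone repeat and a basal promoter. The group is asking whether that arrangement suffices for each mutant. Activity at the native NR0B1 promoter wouldn't change their choice, so the plasmid they sent is the right assay.

I'll transfect the six mutants in replicate in their cell line, with wild type, empty vector and an EWS-domain deletion, and check that protein levels are comparable. Dividing each firefly/Renilla ratio by the empty-vector ratio gives F. I'll rank the mutants by (F_mutant − 1)/(F_wild-type − 1), using the spread of the deletion replicates to define background. A repeat-free cassette will show whether induction depends on the microsatellite.

My report will say which mutants turn on this cassette, and how strongly.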